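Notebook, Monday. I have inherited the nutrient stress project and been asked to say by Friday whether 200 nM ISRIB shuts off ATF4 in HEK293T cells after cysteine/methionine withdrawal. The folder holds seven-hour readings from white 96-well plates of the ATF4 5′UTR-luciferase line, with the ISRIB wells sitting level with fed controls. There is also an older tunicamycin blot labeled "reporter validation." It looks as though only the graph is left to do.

What does that blot actually validate? It covers ER stress only. After cysteine/methionine withdrawal, ISRIB can silence the reporter's response and still leave ATF4 protein above the fed level. If I graph only these plates, I may call a partial block complete.

I will first check the fold induction, since starvation tends to give a small rise, and losing a small rise proves little. Then I need a fresh run with fed, starved and tunicamycin-treated cells, each with and without ISRIB. I will take both lysates and luminescence at seven hours. The evidence for the mismatch is limited and timing might contribute, so matching the harvests matters.

For each assay, I will divide the drop caused by ISRIB by the rise caused by stress, which is (S − I)/(S − U). If the rise barely clears replicate noise, I will mark the estimate unreliable. A blocked tunicamycin response will tell me the drug works even if a starvation band remains. Friday's answer will list both fractions and rest on the blot.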